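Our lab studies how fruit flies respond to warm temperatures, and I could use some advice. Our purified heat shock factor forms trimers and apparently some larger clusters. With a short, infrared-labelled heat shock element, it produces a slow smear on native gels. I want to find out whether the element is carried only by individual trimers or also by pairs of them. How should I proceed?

A short duplex can remain with a mildly fixed protein oligomer throughout cold SDS-PAGE, even though glutaraldehyde has little reactivity toward duplex DNA. Each band then reports size by position and DNA by fluorescence, which a native smear cannot do. This is known for human and mouse p53, so you must verify it for your factor.

1. Find a low dose of fresh glutaraldehyde, within 0.01–0.5%, that preserves trimers.
2. Let up to 2.5 µg protein bind up to 250 ng probe in 50 µl at 25°C for 15 minutes, then fix for 20 minutes.
3. Load in SDS buffer without heating, beside unfixed and probe-only samples. Retention should appear as fixation-dependent dye on protein bands.
4. Electrophorese through a 4–12% MOPS gel at 4°C and 150 V for approximately 3.5 hours.
5. Scan, stain for protein, and look for coincident signals at the trimer and hexamer positions.

Follow up with a second-colour nonspecific competitor, protein alone and a nonbinding mutant. Fluorescent hexamers would support DNA carriage by paired trimers, but would not tell you their affinity or how many duplexes they hold.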